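An additive screen is supposed to find what keeps a protein soluble through freezing. A little soap-like additive can hold light scattering steady after thawing, although nearly all the protein has already clumped. Spinning the sample and measuring what stays dissolved exposes the loss.

A membrane stain gives similar false comfort in ageing, poorly flying fruit flies. Their nerve branches remain long, or even grow, while the terminals lose synaptic proteins. Each readout can stay normal when the thing that matters fails.

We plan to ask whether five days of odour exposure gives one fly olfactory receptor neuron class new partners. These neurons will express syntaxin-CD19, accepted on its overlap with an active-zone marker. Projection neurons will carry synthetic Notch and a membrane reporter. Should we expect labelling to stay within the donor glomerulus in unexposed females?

The tracer is being approved by its appearance, and appearances can pass where a stricter functional test fails.

- The steady trace and long branches correspond to ligand concentrated at active zones.
- Soluble protein and intact synapses correspond to activation of true partners alone.

Be prepared for labelled neurons in other glomeruli even without exposure, which could be mistaken for rewiring in exposed flies. Presynaptically enriched syntaxin fusions, like neurexin fusions, can mark non-partners, probably because leftover ligand signals outside synapses. Other laboratories report mixed results, so check your stock.

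Start with synaptobrevin and syndecan fusions, and select by what they label. In unexposed flies, count labelled uniglomerular neurons with dendrites outside the donor glomerulus, scoring multiglomerular cells separately. Reject any ligand that exceeds driverless background before beginning the exposures.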